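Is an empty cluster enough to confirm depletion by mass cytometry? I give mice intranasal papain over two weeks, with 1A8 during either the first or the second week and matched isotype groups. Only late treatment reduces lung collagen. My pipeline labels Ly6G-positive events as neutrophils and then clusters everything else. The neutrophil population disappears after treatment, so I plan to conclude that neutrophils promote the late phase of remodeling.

No, and the larger problem is what else may have disappeared. Papain causes type 2 inflammation, in which eosinophils can express Ly6G and be removed by 1A8. Late treatment might work because that is when eosinophils are plentiful. Your pipeline could conceal this by labeling Ly6G-positive eosinophils as neutrophils. Injected antibody also blocks your metal-tagged Ly6G stain.

Recluster without that channel. Lacking side scatter, identify eosinophils as CD11b-positive, Siglec-F-positive and CD11c-low, and cross-check both granulocytes against cytospins. Inspect eosinophil Ly6G in papain-exposed isotype mice using a metal-minus-one control. Then convert frequencies to cells per lung and compare groups within each treatment window.

If eosinophils are preserved and neutrophils really fall, your reading is reasonable. If eosinophils fall too, give anti-CCR3 in the late window, with its own isotype, and verify that it clears them at least as well without reducing neutrophils. No change in collagen would favor neutrophils. A reduction means eosinophil loss could explain both results, and testing 1A8 in mice without eosinophils could reveal any separate neutrophil role.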